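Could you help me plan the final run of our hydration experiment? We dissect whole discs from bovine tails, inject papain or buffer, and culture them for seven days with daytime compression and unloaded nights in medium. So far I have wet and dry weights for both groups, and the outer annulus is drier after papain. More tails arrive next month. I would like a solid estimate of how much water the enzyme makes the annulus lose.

The most important addition is a day 0 group from the same tails. Stripped of muscle and ligament, a control disc can take up water in its outer annulus during culture. Papain discs may then look dehydrated while sitting near their native value, and your two groups cannot reveal which one moved.

1. Run a pilot of fresh against buffer-injected, cultured discs. Evidence for the swelling is limited and differs among laboratories, so check its size in your system and use that to set your sample size. Also fix the margin within which you will call two groups equivalent.

2. Randomize each tail's discs to day 0, buffer or papain. Wash all of them identically, since washing can add water, and sample day 0 discs on dissection day.

3. Harvest both cultured groups at one point in the loading cycle, such as the morning after recovery.

4. Cut about 50 mg each of outer annulus, inner annulus and nucleus, keeping them separate. Weigh immediately and lyophilize to constant mass. Water (%) is 100 × (wet − dry)/wet.

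5. For each region, estimate buffer minus day 0, papain minus day 0, and papain minus buffer. Account for animal and adjust the confidence intervals for multiple comparisons.

6. Read the gap against day 0. Papain below day 0 supports dehydration. If buffer is above day 0 and the papain minus day 0 interval fits inside your margin, report that treated tissue lacked the culture swelling, which does not establish protection. If buffer rose and papain fell, report both contributions.

7. Confirm digestion by assaying glycosaminoglycan in the dried tissue and medium. A freely swollen nucleus can lose about half of it with little change in water, and a hydration gap in the outer annulus need not mean digestion there.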